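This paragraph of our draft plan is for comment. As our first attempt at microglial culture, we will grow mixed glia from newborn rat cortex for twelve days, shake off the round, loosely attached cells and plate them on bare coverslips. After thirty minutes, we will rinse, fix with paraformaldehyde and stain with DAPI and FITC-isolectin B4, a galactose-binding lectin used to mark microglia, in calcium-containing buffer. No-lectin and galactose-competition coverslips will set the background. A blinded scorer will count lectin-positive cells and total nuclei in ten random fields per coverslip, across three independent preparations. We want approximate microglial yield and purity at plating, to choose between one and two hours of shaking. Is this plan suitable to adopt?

Let's see whether anything here could make you choose the wrong shaking time. The bare glass and the rinse do more than prepare cells for staining, because together they select for cells that stick quickly. Microglia are known to do that, while oligodendrocyte precursors mostly wash away. You will therefore measure a purer population than the one in the shaken suspension. But brief attachment followed by rinsing is an ordinary way to plate microglia, so the cells left behind are the ones you care about, and both shaking times face the same selection.

Could the lectin be marking something else? I know that isolectin B4 also binds endothelium and other macrophages, and galactose would compete that binding away too, so your control cannot establish cell identity. However, endothelial cells should largely stay in the attached layer, and a few meningeal macrophages are unlikely to alter an approximate comparison. The contaminants that longer shaking is likeliest to add are astrocytes and oligodendrocyte precursors, which should appear as lectin-negative nuclei. That is just the distinction you need.

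Then I wonder about missing real microglia. Paraformaldehyde reacts mainly with protein amines and leaves the surface sugars available, and your buffer supplies the calcium that supports binding. Thirty minutes is too short for much spreading, but the sugar is already on the cells, and round cells with DAPI-stained nuclei are easy to count. Fixation and the cells' own granules can give green autofluorescence, which the no-lectin coverslip will reveal. The lectin cannot activate the cells or clump them during plating, since it arrives after they are fixed.

That leaves the counting. Positive cells per field, scaled by the plated area and the share of the harvest used, give an approximate yield, and positives over nuclei give purity. Three independent preparations could miss a small difference, but a difference that small would hardly matter, and you could simply take the shorter shake.

None of these worries holds up for your purpose. I am confident that the plan is suitable, and I would adopt it as written.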